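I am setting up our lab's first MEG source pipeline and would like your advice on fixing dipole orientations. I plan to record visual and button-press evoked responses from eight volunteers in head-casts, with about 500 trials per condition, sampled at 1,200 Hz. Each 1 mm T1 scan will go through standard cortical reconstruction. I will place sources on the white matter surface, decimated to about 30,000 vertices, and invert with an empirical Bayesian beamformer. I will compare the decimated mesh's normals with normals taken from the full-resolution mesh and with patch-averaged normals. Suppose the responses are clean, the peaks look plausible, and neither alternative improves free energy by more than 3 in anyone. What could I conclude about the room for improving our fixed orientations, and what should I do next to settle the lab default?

A free energy difference of 3 corresponds to an evidence ratio of e³, or about 20, so neither alternative would be strongly favored in any one volunteer. The tempting reading is that your orientations are already about as good as they can be.

Poor data could produce a tie, but head-casts, 500 trials and clean responses make movement and noise unlikely explanations. Small, consistent gains could be hiding below your threshold, which summing the log evidence differences across volunteers would reveal. Plausible peaks offer little reassurance, because an inversion can absorb an orientation error by moving activity to a nearby vertex.

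The harder problem is that all three candidates are normals to the same white matter surface. Using the full mesh addresses decimation error, and patch averaging addresses local roughness, but both inherit any systematic segmentation error. All three also assume that current runs perpendicular to that boundary. The current actually follows pyramidal apical dendrites toward the pia, and in folded cortex their average direction can depart from the white surface normal. Your candidates could therefore tie because they share an error.

You could conclude that these two refinements give no strong individual benefit, but the room for improvement would remain unmeasured. A different estimate is almost free, since standard reconstruction gives corresponding white and pial vertices, and the vector linking each pair approximates the cortical column.

I would compute those link vectors at your retained vertices and compare them with the three existing models before fixing the default. Keep source positions, data reduction and inversion settings identical, so that only orientation changes. Also include orientations deliberately tilted by known angles, say 10, 20 and 40 degrees, to learn how large an error your comparison can detect.

Adopt link vectors if the summed evidence favors them and most volunteers agree. If they also tie while modest tilts are clearly penalized, keep the decimated normals, and if the tilts go unnoticed, treat that choice as a convenience. I expect link vectors to do better, with only moderate confidence, because they too are geometric estimates from a 1 mm scan.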